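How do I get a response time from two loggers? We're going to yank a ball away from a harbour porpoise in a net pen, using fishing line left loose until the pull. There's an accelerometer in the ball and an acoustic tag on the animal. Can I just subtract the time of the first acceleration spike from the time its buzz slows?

That loose line matters. The spike can arrive roughly 100 ms before the ball's echo starts receding, potentially doubling your answer. Perhaps the line is just straightening and twisting the ball unnoticed, or perhaps the porpoise already hears it moving off. The evidence is sparse, so check 10–20 of your own pulls instead of subtracting a fixed correction.

Align the loggers' clocks and build an echogram by lining up the audio on each click. Then publish three latencies, counted from the spike, the first change in the echo's range or level trend, and the range reversal.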